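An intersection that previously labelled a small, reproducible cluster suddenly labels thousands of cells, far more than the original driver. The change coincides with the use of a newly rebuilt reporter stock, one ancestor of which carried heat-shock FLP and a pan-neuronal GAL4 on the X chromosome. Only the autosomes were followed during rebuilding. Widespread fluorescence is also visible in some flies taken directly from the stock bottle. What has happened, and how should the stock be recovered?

The ancestral X has almost certainly come through the rebuild and is segregating in your stock. Heat-shock FLP is leaky even at 25°C and removes the stop cassette, and the pan-neuronal GAL4 then drives the reporter throughout the nervous system. That explains both labelling beyond your driver and fluorescence in uncrossed flies.

FLP may also have excised the cassette in the germline. Those copies are permanently open, so replacing the X or picking dark flies is not enough: an excised reporter is dark without GAL4, but will label your entire driver pattern.

The easiest recovery is a fresh copy of the original reporter, rebuilt with a known X. If you need to rescue this stock:

- Cross about ten single, non-fluorescent males to virgins from a clean balancer stock. Their sons inherit the mother's X, removing both unwanted transgenes.
- Cross single balanced sons to clean balancer virgins again, and establish separate lines, each descended from one reporter chromosome.
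- Test each line against a strong GAL4 without any FLP activity. An intact cassette stays dark, whereas an excised one gives the full pattern. PCR across the cassette provides a quicker first screen.
- Confirm that the other intended transgenes are present, then repeat your original intersection and keep two or three lines that restore the small cluster.

If every line is excised, you will need to reobtain the reporter.

To confirm the diagnosis while those crosses run, PCR a few bright and dark flies for GAL4 and hs-FLP, using a promoter-specific primer if the stock carries another FLP. You can also cross a bright male to clean females: an X-linked GAL4 predicts widespread fluorescence in reporter-carrying daughters and none in sons.

Set aside data collected with the rebuilt stock, including plausible-looking samples, and check other stocks made from the same ancestor. In future rebuilds, bring autosomes in through males and keep their sons, and store hs-FLP separately from stop cassettes where possible.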